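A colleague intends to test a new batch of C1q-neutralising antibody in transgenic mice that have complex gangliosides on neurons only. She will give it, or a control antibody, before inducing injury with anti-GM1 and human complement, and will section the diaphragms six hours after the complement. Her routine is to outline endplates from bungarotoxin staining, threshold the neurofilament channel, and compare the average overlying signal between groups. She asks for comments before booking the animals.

The design is sound, but the readout could condemn a good batch. In these mice, neurofilament at six hours often lies over the endplate in stained fragments, and software measuring signal can fail to register protection.

She should keep selecting endplates by bungarotoxin, aiming for at least 100 per mouse, and classify the terminals blind under rules written beforehand. Distinct, continuous branches are normal. Fragmented or absent staining is abnormal, however strong the signal. Each mouse then contributes one percentage of normal terminals, read alongside antibody exposure, complement deposition and breathing.

Why does the software fail? Most likely the pieces hold enough signal to look intact, but uneven staining, thresholds or small groups might be masking a genuine loss. Running the software on terminals already classified by eye would show whether it misses damage, without settling the cause. Weaker complement attack might explain why fragments persist here while neurofilament often vanishes in wild-type mice given anti-GQ1b/GD3, but that idea is untested.

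Shape scoring detects the difference whichever explanation is right, so she should make it her primary outcome.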